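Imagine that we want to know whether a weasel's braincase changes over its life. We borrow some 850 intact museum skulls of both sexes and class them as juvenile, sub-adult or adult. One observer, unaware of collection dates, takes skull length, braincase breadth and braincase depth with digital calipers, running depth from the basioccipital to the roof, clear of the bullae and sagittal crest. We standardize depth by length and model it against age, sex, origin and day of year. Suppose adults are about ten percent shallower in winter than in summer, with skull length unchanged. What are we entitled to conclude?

A weasel entering winter loses heat rapidly, stores little fat and must feed an expensive brain. Reducing that tissue and remodeling the vault over weeks to months is physiologically plausible. At death, remodeling stops. Cleaning and drying may alter the bone slightly, but they act on summer and winter skulls alike, so each retains its seasonal state until measured.

The calipers touch only the outside, so the animal might merely have thinned its bone. However, ten percent of a braincase roughly 10 to 15 millimeters deep is at least a millimeter, probably comparable to the roof and floor together at these landmarks. Thinning would have to be extreme, and the crest and bullae are excluded. The vault could also flatten while widening, but preserving volume would require roughly ten percent more breadth, which the existing measurements would readily reveal.

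Each weasel is also sampled only once, so winter might simply bring different animals into collections. With individual variation in relative depth of roughly five percent, selective death or trapping would need to shift the mean by about two standard deviations. That is implausible, particularly with age class, sex and origin modeled and length unchanged.

The supported conclusion is that adult braincase depth varies seasonally, most likely through shrinkage and regrowth within individuals, as in Dehnel's phenomenon. Unless breadth compensates, winter capacity is probably smaller too. The percentage applies to depth rather than brain mass, and direct demonstration of individual reversal would require repeated imaging of living animals.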